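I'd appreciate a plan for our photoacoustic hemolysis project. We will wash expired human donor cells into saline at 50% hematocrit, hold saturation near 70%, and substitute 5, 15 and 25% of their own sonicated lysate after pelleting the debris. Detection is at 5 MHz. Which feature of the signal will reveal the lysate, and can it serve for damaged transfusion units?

Most people would look for a saturation shift, expecting total hemoglobin to stay fixed. Actually, saturation barely moves, while apparent total hemoglobin, T, drops about one for one with spun lysate. Obtain T from normalized 700 and 905 nm amplitudes, and approximate the lysate fraction as 1 − T/T0, using an unlysed aliquot for T0.

Pelleting could be removing hemoglobin. Before measuring damaged units, compare intact suspension with 30% uncentrifuged freeze-thaw lysate at chemically verified equal hemoglobin. A matching saline dilution must reduce amplitude. If lysate also does, try unspun standards, validated against free hemoglobin. If not, assay the supernatant for lysis.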